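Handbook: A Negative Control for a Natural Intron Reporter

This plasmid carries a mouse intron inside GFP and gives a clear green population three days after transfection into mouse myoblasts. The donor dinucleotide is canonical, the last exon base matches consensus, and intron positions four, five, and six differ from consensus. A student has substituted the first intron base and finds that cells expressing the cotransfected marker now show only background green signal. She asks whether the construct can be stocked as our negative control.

Yes, after the routine checks. A single donor substitution makes a poor negative control when both flanks match consensus in a highly expressed plasmid. Many cells then remain fluorescent, probably because the flanks maintain U1 pairing. Here the intronic flank already departs from consensus at three positions, so that support is missing. The ordinary expectation that a donor mutation abolishes signal is reasonable, and her measurement agrees with it.

1. Sequence the entire reporter cassette, because an accidental coding or promoter mutation would also give dark cells.

2. Repeat the transfection with a fresh preparation, beside the parent and a marker-only sample. This excludes a bad batch of DNA and defines both ends of the scale.

3. Compare green percentage and intensity among marker-positive cells with the same gates, so that differences in delivery do not mislead you.

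4. Stock the plasmid if it again matches background. Changing the other donor base is unnecessary.

5. Note the intron and cell type on the stock record, since a different donor context needs its own test.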